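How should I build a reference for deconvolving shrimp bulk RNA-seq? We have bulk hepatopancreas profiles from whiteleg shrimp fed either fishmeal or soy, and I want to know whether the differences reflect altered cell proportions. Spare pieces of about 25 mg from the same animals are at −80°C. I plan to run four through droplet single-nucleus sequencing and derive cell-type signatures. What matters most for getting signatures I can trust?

Frozen shrimp hepatopancreas releases its nuclei as it thaws in buffer, and your signatures depend on those nuclei surviving. The customary Tween-20 lysis acts on nuclei that are already exposed and can ruin them. Deconvolution cannot recover a cell type missing from the reference, so omit both the detergent and the lysis incubation.

Drop each piece, still frozen, into 1 mL of ice-cold buffer containing 75 mM NaCl, 5 mM Tris-HCl at pH 7.5, 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA. Mince for one minute, then pipette for 30 seconds each with a P1000 and a P200. Strain at 40 µm and then 20 µm to keep debris out of the chip. Rinse through with another 1 mL, and add 3 mL of wash containing the same salts and 40 U/mL RNase inhibitor. Spin at 500 g for five minutes at 4°C and resuspend in 500 µL of wash.

Support for this is qualitative, so stain a practice preparation and confirm smooth, free nuclei before using your four reference samples.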